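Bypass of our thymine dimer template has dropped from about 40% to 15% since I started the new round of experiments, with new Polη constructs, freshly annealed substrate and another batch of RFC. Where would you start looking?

I'd start with the new Polη preps, because active fraction varies between purifications and Polη bypasses a thymine dimer without needing RFC. Compare old and new enzyme on damaged and undamaged substrate, leaving out PCNA and RFC. Try 10 nM DNA, 0.5, 2 and 8 nM polymerase and 100 µM dNTPs for five minutes, including the old annealed substrate if any remains. That gel should separate the three suspects.

1. The polymerase is responsible if the new preps are weaker on the same DNA. If both templates suffer, match the enzymes by activity on undamaged DNA, and repurify if the gap is large. Check the construct design too, since C-terminal truncations or tags can disrupt PCNA binding, a defect you would see only with the clamp present. Loaded PCNA can even inhibit human Polη lacking both internal PCNA-binding motifs (PIP1 and PIP3), probably by obstructing the primer end. This may depend on the substrate, so test such constructs with and without PCNA beside wild type. Repurifying won't cure that inhibition.

2. The substrate is responsible if even the old enzyme does poorly on it. Primer that stays unextended with excess polymerase suggests incomplete annealing, so reanneal with a 1.5-fold excess of template, cooling slowly in 50 to 100 mM NaCl. If you block the ends with streptavidin, confirm that by gel shift, because PCNA slides off unblocked DNA. If the lesion oligo is also a new lot, check its purity, as undamaged template in the old one could have inflated the 40%.

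3. RFC becomes the favourite if everything matches without the clamp and the constructs retain PCNA binding. Compare the batches with PCNA, the old polymerase and fresh ATP, titrating the new one threefold either way, since excess RFC can compete for primer ends. Repurify if no concentration restores stimulation.

Before setting this up, requantify your existing gels as products beyond the dimer divided by all products that reached the position just before it or further. If that ratio has held while total extension has fallen, you probably have less active enzyme or usable substrate, with bypass itself intact.

If the old reagents are gone, use Klenow on the undamaged substrate to check annealing, and remake your original Polη as a reference for every gel.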